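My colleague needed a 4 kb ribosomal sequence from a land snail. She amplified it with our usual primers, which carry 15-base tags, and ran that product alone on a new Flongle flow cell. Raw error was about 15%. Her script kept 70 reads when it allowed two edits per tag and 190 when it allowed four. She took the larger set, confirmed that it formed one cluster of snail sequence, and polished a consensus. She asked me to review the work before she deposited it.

Most people would relax the tag search to keep more reads, and here that is right. Allowing four edits becomes dangerous when noisy reads from several specimens share a pool, because reads assigned to the wrong specimen can corrupt its consensus. Her library held one snail's product on a new flow cell, so there was no other specimen to take reads from. At 190 reads she has good depth, and she has already checked for other organisms. I recommended the usual inspection around indels, followed by submission.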